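A hasty reader, seeing bacteria resist M13 phage despite a mutation in their CRISPR nuclease, would call the mutation harmless. Yet in one such system the DNA-binding complex suppresses plaques unaided. The nuclease may be entirely inactive, with binding supplying the protection credited to cutting.

Pull-down tests invite a similar error. A fragment of the protein Alix touches its partner Gag in two places, and a mutant that has lost one contact still captures Gag through the other. Neither assay reveals which of two means produced its result.

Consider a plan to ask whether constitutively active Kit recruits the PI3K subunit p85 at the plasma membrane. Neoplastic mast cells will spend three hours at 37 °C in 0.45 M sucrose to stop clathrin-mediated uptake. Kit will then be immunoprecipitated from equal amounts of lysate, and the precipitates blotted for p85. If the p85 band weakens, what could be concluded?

Again, one means is removed and the assay is blind to any other. Sucrose acts like the mutations, while raft-dependent uptake probably survives like the second contact. The match is incomplete, since Kit's remaining route appears to destroy it faster as well. Less Kit would bring down less p85, falsely suggesting that recruitment requires endocytosis.

No conclusion about location follows, because stopping clathrin alone can deplete mature Kit in this time. The effect is not found consistently across laboratories and should be tested locally. Replace sucrose, which adds osmotic stress, with 50 µM Pitstop 2, and add the raft disruptor filipin at 1 µg/mL simultaneously. Include vehicle and both single treatments. Before comparing p85 per unit of precipitated Kit, require surface staining and a preserved 160 kDa mature band in the starting lysate.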